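A survival trial is meant to measure how much protection a treatment gives. If untreated survival is set to zero because a small report called the stress lethal, natural survivors inflate the benefit. Treating more subjects won't expose this, whereas adequate controls can.

Replication cannot remove an error built into an assumption.

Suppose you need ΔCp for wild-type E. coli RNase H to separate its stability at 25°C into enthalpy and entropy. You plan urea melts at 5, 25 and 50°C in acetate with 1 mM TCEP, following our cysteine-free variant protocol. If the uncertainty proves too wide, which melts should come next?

This design also leaves an assumption untested, the two-state curve, so its failures enter the fitted values. Repeating those temperatures resembles enlarging only the treated group, while new temperatures supply the controls. Repeats would tighten the interval around a low ΔCp, distorting both enthalpy and entropy.

The bias arises because wild-type apparent ΔG, unlike the variant's, plateaus below 15°C. This depends on one cysteine despite reductant, by an unknown mechanism.

1. Complete duplicates at 15, 25, 35, 42 and 50°C, equilibrating the coolest overnight.
2. Fit only these, and inspect the residuals.
3. Report the 5°C result against the extrapolation.
4. Bootstrap within temperatures, and use this fit for the enthalpy and entropy.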